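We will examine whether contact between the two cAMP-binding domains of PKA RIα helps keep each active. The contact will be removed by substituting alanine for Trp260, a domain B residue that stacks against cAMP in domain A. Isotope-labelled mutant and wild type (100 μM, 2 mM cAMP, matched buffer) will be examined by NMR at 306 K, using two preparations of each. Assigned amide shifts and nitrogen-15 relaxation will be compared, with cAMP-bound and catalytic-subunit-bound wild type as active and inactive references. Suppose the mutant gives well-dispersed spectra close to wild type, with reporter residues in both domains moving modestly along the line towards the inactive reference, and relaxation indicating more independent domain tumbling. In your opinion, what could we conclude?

Let's first ask whether the substitution could simply have damaged the folds. That would give collapsed dispersion, lost peaks or large shifts in assorted directions. We have near-native spectra, with reporters moving along the active-to-inactive line, so misfolding is a poor explanation.

Next, Trp260 caps cAMP in domain A, so could we just be losing ligand? With roughly 1.8 mM free cAMP, the dissociation constant would have to reach about 100 μM to leave even 5% of sites empty. Starting from nanomolar affinity, that is unlikely. Losing the cap could still affect domain A directly, and nearby residues will feel the missing ring current, so we should lean on distant reporters. But that stacking is itself part of the interdomain contact, and domain B, whose own cap is intact, responds too. The more independent tumbling separately supports the contact having loosened.

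We can therefore conclude that the Trp260-mediated contact helps stabilise the active conformation of both domains. Without it, they stay folded and mostly active, but each samples the inactive state somewhat more. The fractional shifts give rough estimates of that change, assuming fast exchange. Here, active describes the regulatory domains' conformation, and any effect on kinase activation would need its own assay.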